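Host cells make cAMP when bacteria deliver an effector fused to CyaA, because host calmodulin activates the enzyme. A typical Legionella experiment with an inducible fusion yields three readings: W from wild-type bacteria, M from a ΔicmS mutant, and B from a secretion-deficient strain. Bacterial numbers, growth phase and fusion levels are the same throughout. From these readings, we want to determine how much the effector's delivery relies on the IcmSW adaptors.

As a simple model, let signal above background be proportional to delivery. Then W − B = k, where k includes dose, expression and normal export capacity. For the mutant, M − B = k × a × d. Here a is the fraction of export that survives without adaptor help, and d is the fraction of apparatus capacity remaining. It follows that

(M − B) / (W − B) = a × d.

We want a, so d must equal one. Matching growth phase does not ensure this. On entering stationary phase, the mutant alone degrades the coupling protein DotL, so d falls and even an effector with a = 1 appears dependent.

During exponential growth, however, DotL is intact and Dot/Icm already exports. Hence we induce in early exponential phase for about 2.5 hours and harvest in late exponential phase, before immunoblots show any DotL decline.

For an independent effector such as RalF, a is about one, so its ratio estimates d. A value clearly below one calls for an earlier harvest. The size of the stationary-phase bias is not well established here, but assaying RalF at both phases estimates it.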